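A cell biologist naturally assumes that withdrawing serum overnight merely quietens the background in a receptor assay. It can also lower the cells' own growth factor, which is probably why their self-stimulation vanishes. Added growth factor still works, so the positive control looks reassuring beside a false negative.

An organoid grower may think just as little of breaking up intestinal cultures before treating them. For reasons still unknown, fresh fragments are harmed by a dose of interferon gamma that rested ones tolerate. Untreated controls cannot correct this, because injury and treatment interact.

Each routine leaves the cells in a different state from the one the investigator meant to study.

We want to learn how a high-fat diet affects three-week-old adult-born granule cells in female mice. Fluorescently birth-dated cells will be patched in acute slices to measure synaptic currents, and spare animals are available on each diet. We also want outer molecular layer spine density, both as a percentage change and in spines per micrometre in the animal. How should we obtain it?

Filling the recorded cells would be convenient, but places a demanding procedure ahead of the count. Like starvation, it may remove some of what we seek, while a brilliant fill offers the same false comfort as the positive control. These cells can show about 45% lower density than after perfusion, whatever the spine gains in sliced CA1 suggest. Retraction is the suspected explanation. Both the densities and their absolute difference would be understated.

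Perfuse the spare animals for absolute values, using the same bright marker, cell age and layer on both diets. In contrast to the organoid case, matched controls do help, because the drop appears roughly proportional across groups. Fill the recorded cells too, standardising time since slicing, filling duration and fixation. Keep the two datasets separate, calculate the high-fat-to-control ratio in each, and check whether the ratios agree.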